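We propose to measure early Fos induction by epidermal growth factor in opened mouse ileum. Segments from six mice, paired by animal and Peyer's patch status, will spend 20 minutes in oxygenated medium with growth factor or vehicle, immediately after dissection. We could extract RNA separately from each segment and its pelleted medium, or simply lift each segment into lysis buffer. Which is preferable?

Review: Lifting tissue leaves behind anything that has come loose, which biases the result if an appreciable share of the responding cells is there. That happens in overnight ileal cultures, where shed villi can carry the only detectable response and need their own RNA sample.

It requires time for shedding, however. Your tissue is freshly dissected and incubated for just 20 minutes, so the villi will remain largely on the segment and enter the lysate with it. Pelleting the medium would double the extractions for very little material.

Take the second option. Retain your pairing, transfer each segment straight into lysis buffer at 20 minutes, and homogenise promptly.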